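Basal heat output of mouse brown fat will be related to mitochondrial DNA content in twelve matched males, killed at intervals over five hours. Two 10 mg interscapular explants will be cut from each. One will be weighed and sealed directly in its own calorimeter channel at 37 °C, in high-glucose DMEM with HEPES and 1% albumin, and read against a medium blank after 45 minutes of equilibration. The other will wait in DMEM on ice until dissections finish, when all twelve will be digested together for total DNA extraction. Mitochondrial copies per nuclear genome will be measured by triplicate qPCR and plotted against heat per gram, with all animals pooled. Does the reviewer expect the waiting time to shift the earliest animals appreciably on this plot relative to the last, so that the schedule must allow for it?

The first explant will sit on ice about five hours longer than the last, so any shift from waiting has to come through its ratio of mitochondrial to nuclear DNA. Its partner goes straight into its own calorimeter channel with the same equilibration as all the others, which leaves the heat reading untouched by the delay.

Could the cells gain or lose mitochondrial genomes in that time? Cold stimulates mitochondrial biogenesis in a living mouse, but that takes sympathetic signals, warm tissue and days. Near 0 °C, both DNA replication and mitophagy are practically stopped. The tissue may lose ATP and its mitochondria may swell, but qPCR counts a template whether or not the organelle still works. Nucleases are slow on ice too, and occasional breaks would seldom fall within a short amplicon.

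Leakage into the DMEM deserves a thought, because a 10 mg piece has plenty of cut surface, and ruptured cells could shed mitochondria while their nuclei stay behind. Still, the piece is about two millimeters across and its cells are tens of micrometers wide, so the damaged layer is a small share of it. That damage also occurs at cutting, in every sample. Even a five percent extra loss would amount to less than a tenth of a cycle, within ordinary qPCR scatter. Water uptake cannot change a DNA ratio, and the weight used for heat output comes from the fresh explant.

The mice themselves are killed at different times of day, and brown fat has a daily rhythm. That is separate from storage, though, and I expect it to be muted in basal heat from tissue cut off from its nerves. Both measurements still describe the same animal at the same moment.

I am fairly confident that the wait will not move the earliest animals appreciably. Staggering the digestions would give up the consistency of one extraction batch to prevent an effect probably too small to measure, so I would keep the schedule as it is.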